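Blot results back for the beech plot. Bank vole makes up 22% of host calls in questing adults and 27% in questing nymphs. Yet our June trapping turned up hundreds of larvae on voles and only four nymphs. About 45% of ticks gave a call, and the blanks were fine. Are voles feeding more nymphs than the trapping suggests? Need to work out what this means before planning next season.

Not necessarily. Questing nymphs report their larval meal, so 27% vole fits the trapping. The 22% in adults could come from either meal, because larval host DNA can survive both moults and may be the only host detected.

That carryover is my first suspicion, though its extent is uncertain and needs checking here. Signal strength won't tell the meals apart. If a fraction f of adult calls is larval, the vole share of nymphal meals is roughly (0.22 − 0.27f)/(1 − f), assuming comparable cohorts and detectability. That gives 20% at f = 0.25, 17% at 0.5 and 2% at 0.8. So carryover would have to dominate to explain the whole gap, and with f unknown, the blots can't settle it.

Second, June may be unrepresentative. These adults mostly fed as nymphs last year or earlier, and vole numbers swing widely with beech mast. Larvae also far outnumber nymphs, so a small burden on many voles can add up. I need nymphs per vole multiplied by vole density, plus the mast records.

Third, the calls could be biased or wrong. With 45% of ticks called, vole was detected in only about 10% of all adults, assuming similar call rates by stage, and a weak deer or bird probe would inflate its share. Clean blanks don't exclude cross-hybridisation or DNA on the cuticle. I'll put confidence intervals on both percentages, run reference host DNA across the probes, and confirm about ten vole-positive adults by independent PCR and sequencing. Those checks can happen now.

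Next season, I'll trap monthly from April to October, estimate density by mark and recapture, and hold some voles over water for three or four days, permits allowing, to count the ticks that drop off. I'll also bleach and rinse flagged ticks and keep them away from the trapping gear.

The direct test is to rear vole-fed larvae, feed the nymphs on another species, and blot the adults at several ages after moulting. Vole signal there would demonstrate carryover, though it wouldn't give a field value for f. If spring voles carry plenty of nymphs, June misled me, and both could be true. Meanwhile, I'll report the adults' vole calls as larval or nymphal meals, stage unresolved.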